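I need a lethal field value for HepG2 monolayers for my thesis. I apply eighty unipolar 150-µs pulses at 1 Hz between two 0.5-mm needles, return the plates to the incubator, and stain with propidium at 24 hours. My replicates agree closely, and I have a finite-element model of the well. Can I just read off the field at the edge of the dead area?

I would rerun it first, because replicates can share two errors. Your long pulses can cover the thin cathode with insulating gas, changing the field around both needles in ways you cannot correct afterward. Also, by 24 hours, dead cells may have floated away and survivors reclaimed the margin. A radius reduced by 20% would overstate the threshold by about 25%.

Keep the 0.5-mm anode, but fit a 1.2-mm cathode at 2.2 mm center spacing. Remodel the setup at 1 V, sampling 5 µm above the bottom. Use well-buffered medium and a voltage that puts the edge 0.3–1 mm from the anode.

Stain after 2–4 hours. Measure from the anode center to the edge, at right angles to the line between electrodes. Your threshold is the applied voltage times the modeled field per volt there, for this pulse train only.

These fixes have not behaved alike in every lab. Watch your strongest train for bubbles, stain spare wells through 24 hours to find the largest lesion after resealing, and verify the threshold at another voltage.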